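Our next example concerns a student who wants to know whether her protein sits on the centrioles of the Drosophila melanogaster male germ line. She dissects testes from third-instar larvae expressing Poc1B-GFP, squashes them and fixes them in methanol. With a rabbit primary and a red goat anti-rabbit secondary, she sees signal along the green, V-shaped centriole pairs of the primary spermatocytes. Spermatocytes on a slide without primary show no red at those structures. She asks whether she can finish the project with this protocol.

She can. You may remember that there is a place in the male fly where goat and donkey IgG secondaries mislead us. In mature sperm, most of them label the base of the nucleus, at or next to the centriole, with no primary present. For those cells we would turn to nanobodies or chicken IgY and judge background on mature sperm.

But look at what she dissected. A larval testis has no mature sperm yet. She is scoring spermatocytes, her claim is about spermatocytes, and her blank control was read in spermatocytes. She has no reason to replace the goat antibody.

So she proceeds in the ordinary way. First, she squashes and fixes fresh larval testes as before and blocks them with BSA. Second, she applies the rabbit primary at her working dilution and washes off the excess. Third, she adds the goat conjugate, keeping the dilution and incubation time that gave her a clean background. Fourth, she washes three times for five minutes in PBS with 0.1% Triton X-100, and three times in PBS. Fifth, she stains the DNA, mounts the slides and images the red and green channels sequentially, so that one does not bleed into the other.

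Alongside each run she carries a slide without primary and photographs the same cell stage at the same settings. As with any antibody, she also checks that the primary recognizes what she thinks it does, ideally by seeing the signal disappear in larvae lacking the protein. Then she repeats the staining on independent dissections.

If those routine checks hold, she should read the overlap just as it appears and report that her protein localizes to spermatocyte centrioles.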